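Dear colleague,

A T cell can kill a tumour cell in a dish without measurably dividing, possibly because the tumour offers too little of the extra stimulation that division takes. Screen receptors by cell multiplication alone, and you discard some good killers. A test that asks two things of its subjects overlooks those that manage only one.

That brings me to your question.

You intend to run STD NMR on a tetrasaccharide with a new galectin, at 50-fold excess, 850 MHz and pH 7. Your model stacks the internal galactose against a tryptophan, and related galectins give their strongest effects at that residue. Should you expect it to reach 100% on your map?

It may, but it could also give nothing while binding just as you predict. Contact is your killing and STD your multiplication, since STD also asks that the line stay sharp. Exchange between free and bound states probably explains why some contact residues broaden out of sight, and stacking and high field increase the risk. You might reject a correct model.

So before calculating anything, compare the off-resonance spectrum with the free sugar's, recorded under the same conditions. If that galactose broadens severely and selectively with protein, count it as probably involved. Leave out the percentage map, and draw the structure with broadened protons in one colour and clear STD in another.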